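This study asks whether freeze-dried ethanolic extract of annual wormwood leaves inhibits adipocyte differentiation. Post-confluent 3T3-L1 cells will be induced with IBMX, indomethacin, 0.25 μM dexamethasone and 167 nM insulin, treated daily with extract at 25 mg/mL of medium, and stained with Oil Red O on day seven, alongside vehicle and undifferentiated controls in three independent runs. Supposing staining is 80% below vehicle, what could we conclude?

Oil Red O reports the lipid left in the well, so it falls whether cells fail to differentiate or simply die. The dose matters here because 25 mg/mL is 2.5% plant solids, roughly a hundred to a thousand times the usual concentration for crude extracts. Freeze-drying removes the ethanol but leaves wormwood's sesquiterpene lactones, flavonoids and membrane-active lipids. Even at an assumed 0.1% of the extract, artemisinin alone would be nominally about 90 μM.

That exposure is renewed daily, including during the clonal expansion that induction triggers. Medium changes and staining washes then remove injured, loosely attached cells. Losing most of the monolayer would explain your entire result, and that is likely at this dose. Neither control receives extract, so neither excludes it. Precipitated waxes could also take up the dye, but that would raise the signal and cannot explain a fall.

You could conclude only that the treated wells retain much less lipid, most probably through cytotoxicity. Check whether 25 μg/mL was intended, then run roughly 1–200 μg/mL with matched vehicle, counting nuclei and staining for dead cells on days two and seven. Avoid relying on MTT, which plant phenolics can reduce directly. Less lipid per cell and lower PPARγ in an intact, viable monolayer would support inhibited differentiation.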